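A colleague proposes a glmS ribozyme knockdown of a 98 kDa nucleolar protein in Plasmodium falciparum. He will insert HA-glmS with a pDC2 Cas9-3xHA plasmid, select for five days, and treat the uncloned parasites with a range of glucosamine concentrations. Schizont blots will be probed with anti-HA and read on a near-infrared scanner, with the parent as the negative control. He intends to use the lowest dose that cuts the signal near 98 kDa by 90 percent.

The plan needs one more control before its percentages can be trusted. Parasites made this way can go on expressing Cas9 after selection, and the construct yields anti-HA bands at about 168 and 95 kDa. Using a ribozyme and a fluorescence scanner changes none of that, because the same epitope is on the membrane.

The lower band would fall in or beside his measurement box. Cas9 has no ribozyme attached, so its signal would remain as the target declined. He might then raise the glucosamine needlessly or abandon a good line. The parent lacks the construct and would only reassure him that the leftover signal was specific.

He should revise the work as follows.

1. Check the plasmid map. If the line has yet to be made, use untagged Cas9 or give the target an epitope that Cas9 lacks. The parent is then sufficient.

2. If both proteins keep HA, prepare schizonts from a line whose only HA-tagged protein is that same Cas9. Run them on every gel with the parent and the dose series, including an untreated sample.

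3. Scan the whole membrane and verify the 168 kDa band in the Cas9 control.

4. In the untreated sample, identify the target as the band missing from both controls.

5. See whether it is resolved from the 95 kDa band. If not, try a longer gel run, followed if necessary by a target-specific antibody or a new tag.

6. Box the target alone, subtract local background, and normalise to a loading control. Calculate percent knockdown as 100 × (1 − treated signal ÷ untreated signal), with both Cas9 bands left out.

He should then choose the lowest dose that reaches 90 percent by this calculation.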